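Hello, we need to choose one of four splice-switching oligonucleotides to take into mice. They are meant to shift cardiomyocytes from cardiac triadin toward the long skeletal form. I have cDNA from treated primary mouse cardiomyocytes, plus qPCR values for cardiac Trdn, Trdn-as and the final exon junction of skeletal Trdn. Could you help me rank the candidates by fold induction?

Remeasure before ranking. In mouse heart, the Trdn-as promoter also produces a sense RNA that joins an unannotated first exon to triadin's distal exons. Your final-junction assay counts it too, so a good candidate could look weak, and one that stimulates this promoter could win.

Anchor a new forward primer upstream of that promoter, in shared sequence around exon 8. Put the reverse in skeletal-specific exons 9–10, requiring splicing and avoiding the cardiac end. Rank by reference-normalised induction with this pair. It can also detect TRISK51, so check the winner's protein size.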